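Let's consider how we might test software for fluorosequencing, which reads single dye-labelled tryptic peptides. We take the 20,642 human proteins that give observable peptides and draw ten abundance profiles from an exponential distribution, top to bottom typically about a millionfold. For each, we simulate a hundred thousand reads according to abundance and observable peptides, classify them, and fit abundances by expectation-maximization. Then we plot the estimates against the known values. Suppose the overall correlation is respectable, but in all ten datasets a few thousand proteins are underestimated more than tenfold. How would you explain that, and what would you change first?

I first want to check what I am comparing. The known values describe the underlying mixture, whereas the software sees only a finite sample from it. A hundred thousand reads over 20,642 proteins is about 4.8 reads per protein, which leaves little room for sampling error to average out.

How many proteins would get nothing? With exponential abundances and Poisson sampling, the expected fraction with zero reads is one divided by one plus the mean count. That gives about 17%, or roughly 3,500 proteins, and unequal peptide numbers will raise it somewhat. Expectation-maximization will push many of those towards zero, although some will borrow weight from ambiguous reads. This is the right size to explain my result. It would recur in every dataset, while the abundant proteins keep the correlation respectable.

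I also have to consider that reads scale with abundance times observable peptide number. If I compared read shares directly with protein abundances, short proteins would be systematically underestimated. But a tenfold error would require fewer than a tenth of the average number of peptides, which probably covers too few proteins to explain thousands. I would simply confirm that the fit includes this correction.

Could the classifier be giving rare proteins' reads to lookalikes? That probably adds some errors, but I needn't invoke it for most of them, since even perfect classification cannot recover reads that were never drawn.

My explanation is therefore mainly undersampling, and I would increase the read count before altering the software. Ten million reads should cut the unsampled group to roughly 0.2–0.5%, or about 40–100 proteins. Using the existing simulations, I can confirm that the underestimated proteins mostly generated no reads, and that a fit given the true peptide identities shows a similar tail. Whatever persists at greater depth would then point to ambiguity or the fitting itself.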